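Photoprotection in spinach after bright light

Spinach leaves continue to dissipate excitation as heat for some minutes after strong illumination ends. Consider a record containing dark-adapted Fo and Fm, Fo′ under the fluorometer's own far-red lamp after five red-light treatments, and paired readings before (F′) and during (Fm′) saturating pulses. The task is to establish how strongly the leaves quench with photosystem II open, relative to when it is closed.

Calibrate on an inert fluorescent standard first, and divide all readings made under far-red by its far-red on/off signal ratio. The lamp can increase measuring-light intensity, lifting Fo′ enough to obscure substantial quenching. Subtract photosystem I fluorescence throughout, testing values near 30% of Fo, then evaluate open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo.

Confirm the result in each leaf by regressing Fm/F′ − 1 on closed-centre quenching, Fm/Fm′ − 1, with actinic light off and centres reopened. Because paired readings almost coincide, the slope estimates the open-to-closed ratio with minimal intervening relaxation.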